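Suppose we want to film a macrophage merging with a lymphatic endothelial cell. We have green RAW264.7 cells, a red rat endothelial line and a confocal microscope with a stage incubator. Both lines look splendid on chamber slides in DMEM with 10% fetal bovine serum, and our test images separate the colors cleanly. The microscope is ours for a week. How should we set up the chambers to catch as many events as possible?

A fusion specialist would stop at that 10% serum. In such a medium you can expect only a percent or two of the endothelial cells to acquire both colors, so you would mostly film cells sitting side by side. Take the serum away for five days and the share can approach a third. Withdrawal may imitate tissue stress, but that explanation is unproven.

So give them serum for one night only. Coat the chambers with 0.2% gelatin and plate one macrophage per 2.5 endothelial cells, close enough to touch, in 5% serum. Next morning, rinse three times with DPBS lacking calcium and magnesium. Add low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free bovine serum albumin, with no serum or endothelial growth factors, and record through day five. Leave one chamber in 10% serum as your negative control.

Now, starved cells can die, and a macrophage that eats a red corpse also shows two colors. Watch survival in starved chambers of each line alone, and accept a hybrid only when both labels fill a cytoplasm holding multiple intact nuclei.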